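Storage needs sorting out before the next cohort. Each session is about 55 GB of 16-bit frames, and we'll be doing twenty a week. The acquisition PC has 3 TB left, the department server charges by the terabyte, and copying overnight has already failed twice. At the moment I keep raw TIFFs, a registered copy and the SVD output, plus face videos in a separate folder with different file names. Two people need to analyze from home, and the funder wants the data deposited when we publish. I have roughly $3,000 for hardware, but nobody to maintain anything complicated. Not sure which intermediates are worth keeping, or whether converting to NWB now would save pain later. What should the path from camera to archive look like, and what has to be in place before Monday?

Record locally, copy to a NAS, and archive finished sessions on the department server. At 1.1 TB a week, your PC has under three weeks left.

1. Before Monday, order a four-bay NAS with 20 TB drives in RAID 5 and a UPS, roughly $2,500. Its 60 TB holds about a year. Buy two large USB drives to bridge the gap.
2. Also before Monday, disable PC sleep, use wired Ethernet and test a scheduled rclone copy, which retries failures and skips completed files. Give each session one mouse_date_session folder, including matching face video names and sync files.
3. Keep losslessly compressed raw frames, SVD output, behavior, registration shifts and code. Drop the registered movies once you've shown you can regenerate them. If resolution allows, 2 by 2 binning cuts future data fourfold.
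4. Clear the PC only after two copies pass checksums, because RAID isn't a backup. Ask about a cheaper cold tier for raw data. If the server is unaffordable, use USB drives stored elsewhere and budget for more.
5. Sync only SVD and behavior files to institutional cloud storage for home analysis.
6. Convert one session with NeuroConv this month to expose missing metadata, then do the rest once the pipeline settles. DANDI hosts NWB data free, but contact them ahead of a deposit this large.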